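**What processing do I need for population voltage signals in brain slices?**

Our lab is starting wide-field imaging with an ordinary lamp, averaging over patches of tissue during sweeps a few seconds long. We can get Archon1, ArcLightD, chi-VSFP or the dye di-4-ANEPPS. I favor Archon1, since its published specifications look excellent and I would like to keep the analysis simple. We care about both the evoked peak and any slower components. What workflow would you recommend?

Measure baseline drift on your own rig before choosing, and budget for several percent per sweep if you use Archon1. Its photostability was established in individual cells under strong red lasers. A lamp excites it weakly, and a tissue average includes every fluorescent component, so the specifications can underestimate drift roughly tenfold. It may give your dimmest recordings and your steepest decline, while the other options lose nearer one or two percent over three seconds.

1. In every field, collect sweeps with no stimulus, keeping illumination and duration the same as in the stimulated ones. This matters most.
2. On unfiltered data, calculate percentage loss as 100 × (F_start − F_end) / F_start. List resting brightness and absolute loss beside it, so you can tell whether a large percentage merely reflects a dim image.
3. Image unlabeled slices with each filter set to estimate the background's share of brightness and drift. Fading autofluorescence could be responsible, but that has not been established.
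4. Subtract the unstimulated trace from the stimulated trace and divide by resting fluorescence. You can instead subtract an exponential fitted outside the responses. Leave a generous gap for the tails, since population signals need roughly 150 ms to fall to about a third of peak, and around twice as long with ArcLightD.
5. Run the same correction on an independent unstimulated sweep, which should come out flat. Don't trust slow components, including apparent hyperpolarizations, unless they exceed the leftover deviation.

Assess sensitivity as a separate question. Archon1 can give the largest responses of these proteins and still drift by about twice the response size within a sweep.

The evidence behind these expectations is narrow and involves suboptimal Archon1 excitation. Laser light, single-cell measurements or different expression levels and delivery methods could change the order, so let your own unstimulated sweeps decide.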